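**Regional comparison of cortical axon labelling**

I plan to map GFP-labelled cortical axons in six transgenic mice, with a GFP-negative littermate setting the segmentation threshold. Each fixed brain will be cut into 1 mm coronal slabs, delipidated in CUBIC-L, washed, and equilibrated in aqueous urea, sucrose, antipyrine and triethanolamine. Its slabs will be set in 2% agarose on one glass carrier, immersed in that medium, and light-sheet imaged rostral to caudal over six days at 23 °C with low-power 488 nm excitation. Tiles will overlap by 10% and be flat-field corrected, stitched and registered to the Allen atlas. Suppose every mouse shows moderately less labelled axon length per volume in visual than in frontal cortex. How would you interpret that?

An axon contributes to your measurement only if its GFP stays bright enough to cross the threshold. Some signal may be lost during fixation and delipidation, but equally thick slabs processed together should be affected similarly. Bleaching should be modest at low power, since each slab is illuminated mainly during its own acquisition. Tile shading and stitching errors are also unlikely to produce a consistent rostrocaudal difference.

The wait before imaging does differ systematically. Frontal cortex is recorded early, while visual cortex spends several more days at 23 °C in an alkaline mixture containing urea and antipyrine. GFP tolerates such media reasonably well, but prolonged exposure may dim it or let incompletely crosslinked protein escape from delipidated tissue. Evaporation could also shift the refractive index and blur fine fibres, while continued swelling would lower length per volume unless registration corrected for it.

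Even a small loss of brightness could push thin axons below a fixed threshold, so dimming would be reported as missing length. The GFP-negative littermate defines background but cannot reveal loss of real signal. Agreement across all six mice does not resolve this either, because every brain is imaged in the same order. A true regional difference is entirely plausible, but it would look the same.

I would regard the result as unresolved between anatomy and time in the medium. I am confident that the two are confounded, though unsure how large the drift would be. I would make two changes: image three brains caudal to rostral, and re-image a field from each brain's first slab at the end, using the same settings and threshold. If the visual deficit is similar in both orders and the repeated fields retain their measured axon density, the risk of an artefact is low and you can reasonably report less labelled axon in visual cortex.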